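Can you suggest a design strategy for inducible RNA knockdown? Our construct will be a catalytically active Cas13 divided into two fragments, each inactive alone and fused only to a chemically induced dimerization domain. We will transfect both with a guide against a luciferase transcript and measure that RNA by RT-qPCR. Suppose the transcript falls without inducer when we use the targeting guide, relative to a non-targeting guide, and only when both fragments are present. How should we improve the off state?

Treat this as uninduced reassembly and compare split sites.

That diagnosis can be premature for a split RNA editor in which one half carries an intact hyperactive ADAR2 deaminase. Under transient overexpression, that domain restores some stop-codon reporter signal without a guide or Cas13, and a tighter split cannot remove that activity. Your fragments carry only dimerization domains, and your knockdown needs both fragments and the targeting guide. There is no separately active enzyme to investigate.

Build several split-site pairs with the same dimerization domains and guide. Transfect them at comparable expression, and test each with and without inducer, using both targeting and non-targeting guides. Normalize the luciferase RNA to a stable reference transcript. For each condition, divide the targeting-guide value by the matching non-targeting value to obtain the fraction remaining.

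Check the induced values as carefully as the uninduced ones, because a pair that never reassembles will also look quiet. Choose the split that leaves the most transcript without inducer while still giving the knockdown you need with it.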